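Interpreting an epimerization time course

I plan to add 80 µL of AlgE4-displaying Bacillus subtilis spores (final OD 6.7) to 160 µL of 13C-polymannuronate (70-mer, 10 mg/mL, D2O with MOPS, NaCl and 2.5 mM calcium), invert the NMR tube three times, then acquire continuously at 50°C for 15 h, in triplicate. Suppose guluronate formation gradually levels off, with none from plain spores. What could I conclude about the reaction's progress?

A plateau could arise if spores settled away from the substrate. However, a spore about 1 µm across sinks at roughly a few tenths of a millimetre per hour in warm D2O, or several millimetres overall, against a liquid column of about 5 cm in a 3 mm tube. Most spores should stay suspended, and convection would help. Settling would dominate only with substantial clumping, which should leave a visibly cleared suspension.

The chemistry itself predicts slowing. AlgE4 mainly epimerizes alternate residues, so suitable sites run out as the guluronate fraction approaches roughly 0.45 to 0.5. Enzyme decay over 15 h at 50°C could also flatten the curve, but would matter to the interpretation chiefly if conversion stopped well below that range.

The curve can therefore be read as real AlgE4-dependent epimerization that gradually slows, with the early slope giving the apparent initial rate. A plateau near that ceiling, dominated by alternating MG signals, indicates essentially complete conversion of the available sites. A much lower plateau indicates incomplete conversion, and renewed reaction after adding fresh spores would then point to lost activity.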